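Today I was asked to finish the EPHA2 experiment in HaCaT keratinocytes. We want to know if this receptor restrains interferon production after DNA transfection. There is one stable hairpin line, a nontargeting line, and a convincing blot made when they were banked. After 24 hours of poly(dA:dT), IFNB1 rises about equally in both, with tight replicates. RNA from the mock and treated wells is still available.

That blot describes resting cells, but my conclusion depends on cells that spent a day responding to DNA. A silenced message can return in that time, and tight replicates would not reveal it. Checking whether DNA induces EPHA2 in the nontargeting line isn't enough either, since recovery can be confined to the hairpin line.

So my first plate will be EPHA2 on the leftover RNA from all four conditions. I'll subtract the reference Cq to get ΔCq, then find R = 2^−(ΔCq_knockdown − ΔCq_control) within each treatment. If R were 0.15 in mock wells and 0.85 in treated wells, only 15% knockdown would be left at harvest.

In that case I'd leave the question open and delete EPHA2 with CRISPR, which needs no continued silencing. I'd also blot across the stimulation period, because rebound is thinly documented and returning mRNA need not mean returning protein. If the protein never recovers, I can drop this worry and look at saturation, bypass, redundancy or simply no effect.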